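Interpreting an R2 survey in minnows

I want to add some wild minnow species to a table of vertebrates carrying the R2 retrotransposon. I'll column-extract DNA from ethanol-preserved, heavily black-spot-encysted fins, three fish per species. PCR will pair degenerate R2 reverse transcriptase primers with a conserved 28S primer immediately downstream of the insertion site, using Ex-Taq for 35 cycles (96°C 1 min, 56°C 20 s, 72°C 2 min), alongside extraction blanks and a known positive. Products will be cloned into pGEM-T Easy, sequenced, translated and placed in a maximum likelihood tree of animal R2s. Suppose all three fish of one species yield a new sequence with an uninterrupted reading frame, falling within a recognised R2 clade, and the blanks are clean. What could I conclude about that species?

Black spots are encysted trematode larvae surrounded by host pigment, so these fins contain two animals' genomes. Flatworms can carry R2, and neither degenerate reverse transcriptase primers nor a conserved 28S primer should exclude them.

Roughly, tens of cysts with a thousand or more cells each, against a few million fin cells, could supply around one percent of the genomes. In 50 ng of template, that means hundreds of fluke genomes, potentially with many R2 copies apiece. Thirty-five cycles can detect tens to hundreds of copies, and if the fish lacks R2, its excess DNA offers no competing target.

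The checks do not discriminate between these sources. Blanks contain no cysts, all three fish probably share the parasite, and an active fluke element would have an intact reading frame. R2 clades span animal phyla, so membership does not identify the host.

The result shows only that R2 is present in infected fin tissue, quite possibly from the fluke, and the species should not yet enter the table. Cyst-free tissue should be compared with dissected cysts, using a trematode-specific PCR on both. Assignment to the minnow then needs an R2 junction extending far enough into 28S to show fish-specific sequence on the same molecule, which the present, immediately adjacent primer cannot provide.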